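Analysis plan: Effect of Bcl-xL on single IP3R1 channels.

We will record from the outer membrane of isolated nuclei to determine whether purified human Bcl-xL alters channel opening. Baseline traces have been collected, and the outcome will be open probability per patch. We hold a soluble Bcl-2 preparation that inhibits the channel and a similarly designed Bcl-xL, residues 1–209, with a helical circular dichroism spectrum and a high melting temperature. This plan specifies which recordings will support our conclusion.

An unchanged open probability describes only the protein construct that reached the patch, and Bcl-xL can lose its inhibitory effect when its membrane anchor is missing. Our 1–209 stock lacks that anchor. Neither its stability nor the activity of anchorless Bcl-2 qualifies it, so it will serve only as a comparator.

1. The primary analysis will use residues 1–233 with an N-terminal His6 tag. Each batch must have the expected intact mass, because bacterial clipping of the tail can escape both tag detection and SDS-PAGE. Clipped batches will be replaced with material from inclusion bodies.

2. Each batch must also work on membranes. We will titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, dividing release by that without Bcl-xL. We expect half inhibition in the low tens of nanomolar. The truncation will also be tested at 5–10 µM before being described as inactive.

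3. Recordings will use 200 nM free Ca²⁺, 5 mM ATP and a submaximal IP3 concentration chosen from our baselines, provisionally 1 µM. Saturating IP3 can conceal inhibition. A separate series near 100 nM IP3 will address sensitization, which remains disputed.

4. Full-length protein at 0.1, 0.3 and 1 µM will be compared with vehicle and matched truncation doses. Purified anchorless Bcl-2 will be the positive control. We will report differences with confidence intervals, counting each patch once.

5. Full-length K87D will test specificity and should leave opening near baseline. Because it is less stable and severalfold weaker against Bax, it must first show liposome activity.

If full-length Bcl-xL and Bcl-2 inhibit while truncated Bcl-xL does not, we will conclude that the anchor is required in this assay at these doses. Existing evidence is limited, which is why we include the direct comparison. We will make no claim about mechanism, other isoforms or intact cells.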